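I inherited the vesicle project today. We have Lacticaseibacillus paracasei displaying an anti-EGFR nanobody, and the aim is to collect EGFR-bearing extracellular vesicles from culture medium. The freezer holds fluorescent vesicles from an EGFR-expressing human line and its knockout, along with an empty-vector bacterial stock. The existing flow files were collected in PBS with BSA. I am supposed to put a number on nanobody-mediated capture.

My first instinct is to subtract the knockout vesicles. But what is on their surface? They still have plenty of human glycoproteins, and lactobacilli can carry lectins that BSA will not block. With enveloped particles, the version missing the target can actually stick more than the version carrying it. If vesicles behave likewise, I would be subtracting away real capture.

So the buffer needs attention first. I will dissolve 97 mg of methyl-α-D-mannopyranoside in PBS with 2% BSA to make 10 mL, giving 50 mM. I should confirm that our nanobody does not recognize mannose.

I am borrowing a thinly tested idea from another system, and the lectin explanation is only probable. I will therefore put equal numbers of each vesicle type on each strain, both with and without sugar. I want to see knockout binding sink to a similar low level on both strains while EGFR capture stays put. Failing that, I will titrate the sugar.

My final number will be display minus empty vector for EGFR-bearing vesicles in sugar, with all four readings beside it.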